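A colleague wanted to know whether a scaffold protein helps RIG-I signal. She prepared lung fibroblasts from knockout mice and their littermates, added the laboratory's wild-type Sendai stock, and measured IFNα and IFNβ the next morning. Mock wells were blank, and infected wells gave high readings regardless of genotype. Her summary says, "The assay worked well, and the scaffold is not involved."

The summary should say only that interferon was unchanged with this virus, dose and time. High readings do not establish sensitivity, since wild-type Sendai can conceal a partial contribution. How often it does so is unknown, so she should check directly.

She should repeat the infection alongside established Sendai strains deficient in the antagonists C or V, adding Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. For each, she should examine NF-κB through IL-6, IRF7 through early non-α4 IFNα transcripts, and IRF3 through dimerisation. Defects across several stimuli, corrected by restoring the scaffold, would overturn her conclusion.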